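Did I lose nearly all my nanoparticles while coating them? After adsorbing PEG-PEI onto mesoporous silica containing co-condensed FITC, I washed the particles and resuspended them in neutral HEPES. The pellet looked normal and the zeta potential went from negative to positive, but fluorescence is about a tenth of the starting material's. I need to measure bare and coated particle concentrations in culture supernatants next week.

They may well still be there. This coating can lower brightness some 5 to 20 times, although positive charge suggests the reverse. The range is tentative, so establish silica content independently, match it, and compare blank-corrected signals against identically washed bare particles at one gain.

Then rock both overnight in 1 M NaOH. Converging signals point to suppressed fluorescence, while a remaining difference suggests dye loss.

Digest next week's supernatants likewise, beside standards made from each dosing suspension in the same medium. Read at 490/520 nm and divide blank-corrected signal by that formulation's slope.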